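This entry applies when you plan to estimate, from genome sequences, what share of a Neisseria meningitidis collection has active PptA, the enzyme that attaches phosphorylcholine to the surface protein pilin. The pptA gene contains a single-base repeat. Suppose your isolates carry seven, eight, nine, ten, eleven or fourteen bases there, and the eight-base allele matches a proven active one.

Score eight ON and eleven OFF, although both preserve the reading frame.

1. Count eleven with the frameshifted lengths seven, nine and ten. Meningococcal PptA adds no detectable phosphorylcholine at eleven, so scoring by frame overcounts active isolates.
2. Mark fourteen unresolved, because it is in frame but its activity is not established.
3. Blot denatured protein from a few fourteen-base isolates beside active and frameshifted controls, since pilin sugars can weaken colony signals.
4. Confirm pilin, which can switch off independently. With pilin present and controls working, score consistent positives ON and consistent negatives OFF.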